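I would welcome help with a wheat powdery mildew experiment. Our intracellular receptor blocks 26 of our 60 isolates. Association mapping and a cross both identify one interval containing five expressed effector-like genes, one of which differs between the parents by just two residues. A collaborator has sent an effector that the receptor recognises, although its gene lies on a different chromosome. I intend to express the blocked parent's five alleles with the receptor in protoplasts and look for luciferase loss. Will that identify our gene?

It will only if the interval encodes a recognised effector. Your collaborator's trigger may be present in all 60 isolates, making it invisible to both maps, while the interval encodes a suppressor active in the colonisers. Your design omits both the active allele and the response it would suppress. Cover both explanations in the first experiment.

1. Examine the trigger's presence, sequence and expression across your isolates. Intact, expressed copies in colonisers point towards suppression.

2. Clone the trigger and both parents' candidate alleles without signal peptides. Retain every gene differing in protein or expression, including the one with two substitutions.

3. Show that receptor plus trigger kills wheat protoplasts. Use wheat because other plants may lack the necessary partners, and reduce receptor DNA if it causes death by itself.

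4. Transfect four combinations in parallel: receptor only (B), receptor with trigger (D), receptor with each allele, and receptor with trigger and each allele (S). The last is the essential addition. Keep trigger DNA constant, substitute a neutral construct for missing components, and repeat the combinations without receptor to detect toxicity and effects on luciferase.

5. Work out (S − D)/(B − D) separately for each protoplast preparation and compare alleles. A suppressor explains your phenotype if the colonising parent's allele recovers signal, the blocked parent's does not, and neither disturbs the baseline. Recovery can be incomplete. If only the blocked parent's allele kills, in a receptor-dependent way, the answer is ordinary recognition.

6. Ask whether the assayed alleles predict infection across your isolates, leaving other variants unclassified until tested.

Do not replace the death assay with binding or phosphorylation, which unrecognised variants can also show. Keep conclusions to this wheat background, since a suppressor of one receptor can activate another. How often suppressors explain such loci is unknown, which is why your original pairs stay on the plate.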